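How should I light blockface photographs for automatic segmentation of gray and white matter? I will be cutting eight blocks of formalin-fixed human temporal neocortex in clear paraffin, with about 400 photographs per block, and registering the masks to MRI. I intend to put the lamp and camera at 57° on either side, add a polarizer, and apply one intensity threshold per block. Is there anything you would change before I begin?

Lift your lamp a few degrees and aim it down at the block, keeping the camera at 57° from the normal and the polarizer set to pass the s-polarized reflection. Your planned position is exactly Brewster's angle for paraffin. Neocortex photographed there has weak contrast and conspicuous vertical stripes, which makes poor input for a threshold.

The lift improves contrast, but it also reverses which tissue is brighter. Find the cortical ribbon and white matter anatomically before assigning intensity classes. Keep the lighting fixed through each block, and revisit the threshold if the lamp shifts.

Stop at the smallest lift that separates the tissues clearly, checking an edge that runs under the wax. Going further can wipe out the stripes while letting uncut tissue into your masks.

Will filtering clean up the remaining stripes enough for a single threshold? I suspect it will help without removing them all. Try column normalization and Fourier masking separately, each with median filtering, and inspect the masks.

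Acquire with the lamp slightly raised, and segment whichever filtered version is cleaner.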